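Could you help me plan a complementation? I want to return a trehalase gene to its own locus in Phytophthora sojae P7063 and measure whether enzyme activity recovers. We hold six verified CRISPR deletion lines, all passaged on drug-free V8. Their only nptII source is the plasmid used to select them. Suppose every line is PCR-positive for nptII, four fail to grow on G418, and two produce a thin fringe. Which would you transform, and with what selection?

Choose among the four that don't grow, and use RT-PCR to find one with no detectable nptII transcript. That line can go through G418 selection again. Leave out the two with a fringe, as weak resistance brings numerous false positives. Genomic PCR scores all six alike, so it can't make this choice for you.

1. Make sure the sensitivity holds at 50 μg/ml, beside wild type and a resistant line. Include actin and the resistant line in the RT-PCR.
2. Recode the original guide sites in the trehalase donor synonymously, in case the old Cas9 and guide remain.
3. Deliver your construct and fresh nptII plasmid into protoplasts with PEG, and select on 50 μg/ml G418.
4. Treat and plate a share of the same protoplasts without plasmid. Reuse works in this strain's Avr1b-1 knock-out, but its reliability in other mutants isn't established, and colonies arising only with plasmid would support it in yours.

With a clean control, purify the colonies, confirm the edit and its expression, and assay trehalase in those that pass.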